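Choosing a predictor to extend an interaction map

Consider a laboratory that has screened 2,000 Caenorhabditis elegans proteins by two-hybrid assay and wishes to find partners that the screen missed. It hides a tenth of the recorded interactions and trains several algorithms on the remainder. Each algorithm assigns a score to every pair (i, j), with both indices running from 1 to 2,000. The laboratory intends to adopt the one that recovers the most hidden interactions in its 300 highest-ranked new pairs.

A specialist would notice that i can equal j. These diagonal entries represent self-interactions, which occur at a much higher rate than interactions elsewhere in the matrix. An algorithm that concentrates on them may succeed in both cross-validation and follow-up assays yet supply hardly any partners. Begin by counting them in each list. Then restrict the candidates and hidden positives to i < j, still omitting training pairs, and compare precision in a newly selected top 300. Assess i = j separately. Only the off-diagonal comparison measures partner finding.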